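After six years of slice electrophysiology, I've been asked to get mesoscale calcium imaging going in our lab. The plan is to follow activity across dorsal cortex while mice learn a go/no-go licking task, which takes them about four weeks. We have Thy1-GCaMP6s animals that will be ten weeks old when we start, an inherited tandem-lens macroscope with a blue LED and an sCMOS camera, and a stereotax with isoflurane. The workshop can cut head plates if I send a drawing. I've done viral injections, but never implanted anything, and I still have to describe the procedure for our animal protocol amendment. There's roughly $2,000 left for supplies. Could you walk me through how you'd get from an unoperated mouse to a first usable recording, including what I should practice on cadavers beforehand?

I'd image through intact skull, using NOA61 optical adhesive and a head plate (roughly $1,200 in supplies, including a UV lamp). Unlike Metabond, NOA61 stays workable while you remove bubbles.

- Practice scalp removal, bubble-free coverslipping and clamping on three cadavers.
- Include analgesia, UV curing, restraint, water restriction and humane endpoints in the amendment.
- Under 1.5 to 2% isoflurane, with warming, meloxicam and local anesthetic, aseptically remove scalp and periosteum. Dry the bone and Metabond a plate with a 10 mm opening. Once set, lower a coverslip onto a central drop of NOA61, fill from the edges and remove bubbles. UV cure for 2 to 5 minutes, eyes shielded.
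- Allow a week's recovery, then five days of habituation.
- Record at 30 frames per second, shielding the eyes. Alternate blue with an added 405 nm LED (roughly $700) for hemodynamic correction.

Adhesive results vary between labs, so first check clarity and fluorescence in one mouse for six weeks. Before training, confirm that whisker stimulation activates contralateral barrel cortex.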